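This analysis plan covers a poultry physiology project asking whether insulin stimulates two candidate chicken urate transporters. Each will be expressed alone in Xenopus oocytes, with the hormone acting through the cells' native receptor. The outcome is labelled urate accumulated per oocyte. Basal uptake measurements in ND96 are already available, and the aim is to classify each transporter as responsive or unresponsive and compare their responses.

The primary analysis will use oocytes both treated and assayed in ND96 whose KCl is replaced with equimolar NaCl, because 2 mM K⁺ can mask severalfold stimulation and invert rankings. This is unconfirmed for these chicken proteins, so ordinary ND96 will run concurrently, and we will verify that transport persists without K⁺.

Within each buffer, matched water-injected background will be subtracted to give basal (B) and stimulated (S) uptake. Since K⁺ withdrawal can move baselines unequally, comparisons will use both S/B and S − B. Rankings will specify the buffer and will not be extrapolated to birds.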